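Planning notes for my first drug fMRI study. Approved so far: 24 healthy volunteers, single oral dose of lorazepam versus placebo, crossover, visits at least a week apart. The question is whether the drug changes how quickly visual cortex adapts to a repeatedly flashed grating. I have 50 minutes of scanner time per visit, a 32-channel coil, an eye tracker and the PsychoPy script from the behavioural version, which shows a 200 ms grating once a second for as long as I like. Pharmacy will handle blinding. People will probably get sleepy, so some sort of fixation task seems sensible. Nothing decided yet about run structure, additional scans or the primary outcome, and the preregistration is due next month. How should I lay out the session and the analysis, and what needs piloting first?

Use long blocks, with the drug effect on within-block V1 decline as your primary outcome.

- Scan about two hours after dosing, at the same time of day, counterbalancing order.
- Run four 7-minute runs of 30 s on, 30 s off, with a TR near 1 s. Add five minutes each of anatomy, ASL and brief isolated flashes, the last two to check for vascular and undershoot changes.
- Use a fixation colour-change task, log eye closure and sleepiness, and arrange transport home.
- Model sustained response, linear decline and undershoot (about 6 to 10 s post-block) in independently defined V1, testing drug with period as a covariate. Report amplitude too, since smaller responses decline less. You have 80% power for a paired effect of 0.6.
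- Each flash's undershoot subtracts from later responses, so if lorazepam alters it, decline could change with adaptation intact. Preregister an undershoot-adjusted analysis too, though adjustment can remove real effects.

Pilot first whether your 1 Hz grating produces repeatable decline, scanning four undrugged volunteers twice. If not, flash faster before preregistering. Check that the signal recovers between blocks.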